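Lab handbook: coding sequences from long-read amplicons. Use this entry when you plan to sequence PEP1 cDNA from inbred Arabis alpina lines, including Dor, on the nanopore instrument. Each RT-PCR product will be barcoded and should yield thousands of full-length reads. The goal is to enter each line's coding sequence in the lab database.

1. Run two separate PCRs for Dor and for any line whose locus is unsequenced, varying only the forward primer. In Dor, duplicated first exons give two coding sequences, and the primer determines which dominates. Elsewhere the extra reaction is a cheap precaution.

2. Try the second primer just upstream of the start codon, where alternative transcripts are likely to share a site.

3. Give each reaction its own barcode, because pooling them unlabelled would hide a reversal.

4. Group reads by first exon and UTR before building consensus sequences. Keep small, distinctive groups, since a form that amplifies poorly may be the plant's main transcript.

5. Compare the groups between barcodes without treating read counts as transcript shares. Greater depth only measures the PCR skew more precisely.

6. Trace differing forms to their source, for example by sequencing the locus and about 10 kb upstream. This separates duplicated exons from splice variants.

7. Enter both forms for Dor. For other lines, enter one provisional sequence if both reactions cleanly agree, and otherwise enter each form with its genomic source.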